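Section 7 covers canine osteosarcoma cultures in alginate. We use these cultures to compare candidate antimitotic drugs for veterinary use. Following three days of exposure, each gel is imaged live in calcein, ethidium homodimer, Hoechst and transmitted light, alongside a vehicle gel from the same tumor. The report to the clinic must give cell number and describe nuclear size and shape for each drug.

Most counting software equates one nucleus with one cell, so it drops any cell whose nuclear staining disappears under treatment. Ethidium may not reveal the omission. About half the cells can be affected, though evidence is narrow and each drug needs checking in canine cultures.

1. Outline bodies from calcein without nuclear seeds, because this keeps affected cells in the dataset. Allow irregular shapes, since damaged cells may be thin.
2. Add ethidium-positive dead cells and flag bodies found only in transmitted light, because calcein can be faint.
3. List inseparable clusters as colonies, since their nuclei cannot establish cell number.
4. Detect DNA independently and assign it to bodies, so several fragments still count as one cell. Score each nucleus as intact, fragmented or undetectable.
5. Report total cells with the fragmented and undetectable fractions, because both are drug effects. Leave size and shape blank for undetectable nuclei, as zeros would distort averages.
6. Compare every condition with blinded manual body counts. Vehicle gels should show almost no undetectable nuclei, so an excess there suggests a technical fault.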